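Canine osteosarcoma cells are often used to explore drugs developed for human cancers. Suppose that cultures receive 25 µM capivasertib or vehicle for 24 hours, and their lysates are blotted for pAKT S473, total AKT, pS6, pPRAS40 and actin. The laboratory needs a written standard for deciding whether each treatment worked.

Accept a treatment when pS6 and pPRAS40 fall relative to vehicle and actin shows even loading. Divide each band by actin, then by the corresponding vehicle value.

The standard should allow lower total AKT without requiring it. Prolonged exposure to ATP-competitive inhibitors such as capivasertib can deplete the protein, so demanding a constant band may reject successful treatments. Phosphorylated AKT usually rises despite inhibition, although it can fall in some settings. Establish its direction in these dog cells, along with numerical limits, from about three independent pilot experiments.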